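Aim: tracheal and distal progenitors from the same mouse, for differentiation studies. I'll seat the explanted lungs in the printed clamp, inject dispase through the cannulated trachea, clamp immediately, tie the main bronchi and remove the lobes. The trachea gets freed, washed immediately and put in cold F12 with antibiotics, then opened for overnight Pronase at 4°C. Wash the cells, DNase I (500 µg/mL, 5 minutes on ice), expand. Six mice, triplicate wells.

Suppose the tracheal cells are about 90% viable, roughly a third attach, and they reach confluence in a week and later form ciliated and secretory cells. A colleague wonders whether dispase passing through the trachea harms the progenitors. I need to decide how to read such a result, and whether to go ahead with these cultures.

The colleague's concern has a real basis. Dispase cleaves basement membrane components, including collagen IV and fibronectin, so it could loosen basal progenitors, which might then be damaged or lost in the wash. Viability alone would not exclude this, because it describes only the cells recovered.

To matter, however, the exposure would have to digest beneath an intact epithelium. Here the enzyme passes briefly over the luminal surface, while basal cells lie sheltered below the columnar cells and their tight junctions. Deliberate release with dispase generally takes tens of minutes when warm, or hours in the cold. This trachea is exposed for probably a few minutes, then washed and chilled. It next spends the night in Pronase, a much broader protease mixture that basal cells routinely tolerate. The added injury from dispase is therefore likely to be small.

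A second possibility is that attachment of only a third signals selective loss of progenitors. Yet a tracheal digest contains many ciliated and other differentiated cells that attach poorly, so that fraction is unsurprising. Serious progenitor depletion should appear as sparse colonies, delayed confluence or failed differentiation. Confluence within a week, followed by both ciliated and secretory cells, directly demonstrates the functions needed. A modest loss could be hidden by expansion, but would not compromise the stated purpose.

The result should be read as a healthy tracheal preparation containing functional progenitors, and the cultures should go ahead, with the prompt wash and chilling kept consistent among mice. It does not prove that dispase has no effect whatever. A comparison with unexposed tracheas would be needed only to claim equal yield or equivalence to the conventional isolation.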